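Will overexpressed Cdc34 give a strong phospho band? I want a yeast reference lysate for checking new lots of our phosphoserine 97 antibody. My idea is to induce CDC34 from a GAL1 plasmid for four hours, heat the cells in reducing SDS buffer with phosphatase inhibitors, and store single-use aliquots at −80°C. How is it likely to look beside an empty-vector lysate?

Best answer: You're counting on more protein to give more signal from a modified form of it. That works only if the cells modify the extra protein and the signal survives the workup. Where the workup is what loses it, more starting material may buy very little. Your reference could show a huge total Cdc34 band and little or no phospho band, and you might end up rejecting good antibody lots.

Cdc34 serine 97 is known for this. Its signal can vanish when cells are heated in SDS, inhibitors and all, although the protein still blots well. The mechanism hasn't been identified, and I wouldn't assume that overexpression overcomes it.

Before making aliquots, halve one induced culture and freeze the pellets in liquid nitrogen. Do one your way, and break the other with 0.5 mm glass beads in cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors. Mix that with loading buffer and keep it off the heat block. Run about 50 µg of each, probe for total Cdc34 and with a phospho-antibody lot you trust, and bank the preparation with the better phospho-to-total ratio.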